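Changing serine 94 of the gene regulator YAP to alanine stops it gripping its partner TEAD. Responses that vanish are therefore said to need TEAD. But the change also loosens a second partner, SRF, and in mammary cells it abolishes responses that removing TEAD actually strengthens.

Similarly, a mutation that stops influenza polymerase binding the caps on RNA makes it move faster through the nucleus. Cap binding looks responsible, yet the speed probably comes partly from lost contact with a host enzyme. In both cases, two things break and only one is blamed.

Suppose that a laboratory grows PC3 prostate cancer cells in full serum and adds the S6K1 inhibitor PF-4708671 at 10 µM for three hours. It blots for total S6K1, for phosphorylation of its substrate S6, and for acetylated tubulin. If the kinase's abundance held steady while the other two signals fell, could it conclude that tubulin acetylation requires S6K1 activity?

Again, a single intervention is trusted to remove a single function, although a protein's jobs depend on shared parts. The drug corresponds to the mutations, and catalysis risks getting too much credit.

The second change is peculiar to this system. Stresses that suppress the upstream regulator mTORC1 leave S6K1 inactive and dephosphorylated at Thr389. PF-4708671 leaves it inactive but heavily phosphorylated there. Acetylation does fall in PC3 cells, possibly because it depends on the dephosphorylated form. The drug thus neither imitates stress nor necessarily spares non-catalytic functions.

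The laboratory could conclude only that the compound lowers acetylation. To go further, it should blot phospho-Thr389, look for off-target effects in S6K1-deficient cells, and compare rescue of those cells by kinase-dead, non-phosphorylatable and phosphomimetic S6K1.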